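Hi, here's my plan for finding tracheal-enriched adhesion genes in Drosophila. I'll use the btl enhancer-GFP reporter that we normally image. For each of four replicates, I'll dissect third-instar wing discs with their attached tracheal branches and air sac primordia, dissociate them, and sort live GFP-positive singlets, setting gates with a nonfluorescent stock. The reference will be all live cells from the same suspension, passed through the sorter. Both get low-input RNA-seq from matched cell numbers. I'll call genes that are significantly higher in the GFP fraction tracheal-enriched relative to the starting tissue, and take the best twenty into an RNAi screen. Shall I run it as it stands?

I first want to know whether GFP in this dissection means tracheal identity. The btl enhancer is active in tracheal cells and the air sac primordium, while the neighboring myoblasts use the other FGF receptor, heartless. Expression elsewhere in the animal hardly matters once the discs are isolated, and this reporter is routinely imaged, so a substantial extra domain in the disc would probably have been seen.

Could myoblasts or disc cells ride along with the green cells? Some might, since they lie against the primordium, but singlet gating should limit that. They are also abundant in the reference, so modest carryover would mostly weaken true enrichment without making their genes look tracheal.

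Dissociation can induce stress transcripts, but both samples come from one suspension and pass through the sorter, and matched cell numbers make library artifacts broadly comparable. Large tube cells attached to cuticle may be recovered less well than primordium cells. That could tilt the list toward the primordium, yet those would still be tracheal genes, and choosing twenty candidates does not require a complete inventory.

Then there is the reference, which itself contains tracheal cells. That compresses fold changes, and would matter if they made up most of the suspension. Here the disc epithelium and myoblasts greatly outnumber them, so there should be plenty of room to detect enrichment. Adhesion genes shared equally with the disc epithelium will drop out, but that fits the stated claim of enrichment relative to the starting tissue. Four paired replicates are reasonable for finding the strongest differences, and the RNAi screen will then test function.

I am fairly confident that this comparison measures what is intended. Yes, run it as it stands.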